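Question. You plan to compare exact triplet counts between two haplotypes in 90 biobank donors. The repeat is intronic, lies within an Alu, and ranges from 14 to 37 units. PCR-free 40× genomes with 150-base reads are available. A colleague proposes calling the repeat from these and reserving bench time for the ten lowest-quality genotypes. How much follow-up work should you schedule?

Model answer. The proposal relies on errors announcing themselves. When a method fails by overlooking one of two components, the remaining evidence agrees with itself, so a quality filter may pass it.

Here a missed long allele can resemble a clean homozygote. At an Alu-embedded triplet repeat, standard callers can disagree with long-read amplicons in most carriers of longer normal alleles, probably because few reads cross the whole tract. Ten retests could leave many errors, and with HipSTR the longer haplotype would tend to be undersized.

Schedule bench work for all 90 donors, using the genomes to assign SNP haplotypes. Allow time to obtain DNA, amplify from unique flanks, and gather about 3,000 nanopore reads through the repeat per donor, under a single basecalling model. Deep counts can still be offset, so book capillary fragment analysis of a subset before reporting them as exact.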